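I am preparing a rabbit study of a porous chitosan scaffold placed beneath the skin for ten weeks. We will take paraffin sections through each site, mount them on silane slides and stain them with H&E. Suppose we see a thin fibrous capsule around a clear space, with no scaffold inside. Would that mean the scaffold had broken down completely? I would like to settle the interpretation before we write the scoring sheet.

A clear space would not establish breakdown, since the scaffold might have left during preparation. Polyurea-crosslinked silica aerogel does this in 5 µm paraffin sections of rat tissue. It adheres poorly to silane, poly-L-lysine and Superfrost slides and readily comes off early in H&E, whereas egg albumin-coated glass retains it. Neither the loss nor the remedy can be assumed for chitosan in rabbits, so test your own material.

Pick a block whose cut face shows scaffold. Place several sections alternately on silane and albumin slides, then dry and stain them together. Inspect each before dewaxing and once coverslipped.

If scaffold is missing at the first look, examine your cutting and transfer. If it survives on both coatings, keep silane, and if only on albumin, switch. If both lose it, albumin alone will not solve your problem.

Should stained study slides show empty capsules, recut those blocks onto a surface that passed. Where you cannot, enter the scaffold area and any disrupted boundary as not assessable, and give no degradation score.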